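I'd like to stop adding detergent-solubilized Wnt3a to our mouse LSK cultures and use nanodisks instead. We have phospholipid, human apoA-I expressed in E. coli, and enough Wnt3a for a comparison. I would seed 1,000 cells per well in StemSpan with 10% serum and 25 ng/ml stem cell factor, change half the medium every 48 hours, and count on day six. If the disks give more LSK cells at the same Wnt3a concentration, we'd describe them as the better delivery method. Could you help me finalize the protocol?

Add empty disks before you draw that conclusion. In exactly this kind of culture, the empty preparation raises total cells and absolute LSK numbers above buffer. Wnt3a disks do yield more LSK cells than detergent-solubilized Wnt3a, but the carrier likely supplies part of that advantage, so winning the comparison doesn't demonstrate better delivery.

1. Assemble loaded and empty disks side by side from the same lipid and apoA-I, leaving Wnt3a out of one preparation.

2. Seed replicate wells from one sort with four treatments: buffer, detergent-solubilized Wnt3a, empty disks and Wnt3a disks.

3. Use the same Wnt3a concentration in both Wnt3a arms. It is sensible also to match the empty-disk dose to the loaded disks and to equalize residual detergent across wells.

4. Maintain all four arms for six days, with identical half-medium changes. Don't substitute an overnight β-catenin assay. Wnt3a disks raise β-catenin at 24 hours and empty disks don't measurably do so, which makes the carrier look inactive even though it adds growth.

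5. Count total viable cells, then multiply by the LSK fraction for each well. The fraction alone can hide expansion.

6. Compare empty disks with buffer on both counts. A consistent difference shows that your carrier preparation is active.

7. Take loaded minus empty disks as Wnt3a's contribution in disks, and set it beside soluble Wnt3a minus buffer.

Is this sure to sort things out? You can rely on the design to keep you from crediting Wnt3a with growth that the empty preparation produces alone. It won't remove that growth or identify its cause. The disks themselves may be responsible, and endotoxin accompanying the bacterial apoA-I is another possibility. You need the same control in either case, so run the four arms and base what you say about Wnt3a in disks on its margin over the empty ones.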